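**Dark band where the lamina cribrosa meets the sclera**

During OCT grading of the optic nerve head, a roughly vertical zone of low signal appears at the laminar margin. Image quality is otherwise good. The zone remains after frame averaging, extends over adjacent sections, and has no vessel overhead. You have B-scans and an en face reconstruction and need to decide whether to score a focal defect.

**Cause.** Conventional OCT is sensitive to just one polarization component, and scleral birefringence can move light out of it. Attached tissue and true disinsertion can thus look alike and pass the same noise and shadow checks.

**Remedy.**

1. Obtain a dense volume with polarization-diversity detection, which swept-source devices do not necessarily have. Balance the reference powers.
2. Combine the complex channel signals as |E1 + E2|² and identify the original band there, to avoid a slice mismatch.
3. Display that slice as |E1|² + |E2|². This polarization-independent view is the decisive test. Reject a band that disappears, and score one that remains if shadowing is ruled out.
4. Verify the result in both en face images.

**If the equipment is unavailable.** Score the band as suspected, adding that birefringence artifact could not be excluded. Give the device name, separate marginal from central findings, and test your conclusions with some marginal findings removed. Attenuation conversion will not eliminate this artifact. A change with beam angle raises suspicion, but that check is unvalidated, and an unchanged band does not prove a defect.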